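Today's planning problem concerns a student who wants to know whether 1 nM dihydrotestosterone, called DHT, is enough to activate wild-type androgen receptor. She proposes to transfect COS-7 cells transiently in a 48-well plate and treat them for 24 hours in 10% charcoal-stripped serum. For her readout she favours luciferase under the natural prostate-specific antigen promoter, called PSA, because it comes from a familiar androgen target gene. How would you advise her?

Tell her to use GRE2-TATA-Luc for that dose. This reporter has two hormone response elements, and in COS-7 cells under her conditions it gives something like 25-fold induction at 1 nM. The PSA reporter in the same system stays almost dark at 1 nM and comes on strongly at 10 nM, even though DHT binds the receptor tightly. With PSA alone, she could conclude that the receptor is inactive at a dose where it drives another construct very well.

Not every lab sees the same pattern, so she should begin by checking it. First, she transfects one set of wells with receptor and PSA, and another with receptor and GRE2-TATA-Luc. Second, she gives replicate wells vehicle or 0.1, 1 or 10 nM DHT, keeping the solvent constant. Third, she reads them at 24 hours and divides each signal by the vehicle mean for that reporter. Fourth, she compares the vehicle readings themselves, since a bright baseline can conceal a response.

Then she acts on what she sees. If PSA responds well at 1 nM in her hands, she keeps it. If PSA alone is flat there and strong at 10 nM, she switches. Should she need to locate its rise, the first thing to try is adding 2, 3 and 5 nM, plus 30 and 100 nM to look for a plateau, and fitting a Hill curve with the slope left free. If both reporters need 10 nM, she checks her hormone stock, then tries replenishing DHT or reducing serum. If both stay dark throughout, she checks transfection and receptor expression.

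Yes, go ahead. "Do we actually know why they turn on at different doses?"

The cause isn't settled. The promoter is the likely explanation, but differences in the plasmid backbones could contribute. Her choice is the same either way, so she should run the comparison and take the construct that responds well at 1 nM.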